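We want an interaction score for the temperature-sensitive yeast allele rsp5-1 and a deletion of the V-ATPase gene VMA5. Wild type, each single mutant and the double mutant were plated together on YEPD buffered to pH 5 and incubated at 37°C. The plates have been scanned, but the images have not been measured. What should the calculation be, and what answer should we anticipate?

The usual shortcut sets rsp5-1 fitness to zero at 37°C, but pH 5 YEPD suppresses this allele, as it does glc7-12.

Let r, v and d be the rsp5-1, vma5Δ and double-mutant fitnesses relative to wild type on that plate. Independent defects multiply, so the interaction is d − rv. If r were zero, this could never be negative. Here rsp5-1 should grow while the double mutant barely does, giving a negative score. Suppression is known only qualitatively, so measure r, and verify temperature sensitivity on unbuffered YEPD.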